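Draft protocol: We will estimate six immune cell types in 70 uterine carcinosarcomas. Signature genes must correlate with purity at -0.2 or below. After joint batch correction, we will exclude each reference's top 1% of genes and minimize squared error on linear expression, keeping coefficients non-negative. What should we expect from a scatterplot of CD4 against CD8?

Comments: Both axes are drawn from largely the same signal. Where two consumers depend on one stock, favouring either deprives the other. In purified yeast DNA repair, adding a mismatch sensor suppresses the polymerase's background product, possibly because both need the same clamp.

Here the stock is shared T cell expression, and a very highly expressed gene can decide which reference receives it. The plot may then slope downward without any biological antagonism. Most cancer types don't show this, but uterine carcinosarcoma can.

The draft trims only by reference expression, so it misses genes that become extreme in tumors. Insert the following before any interpretation or pooling of subsets.

1. Calculate Pearson's r for the plot, and flag -0.3 or below.
2. If flagged, gather the top remaining signature gene from each tumor.
3. Strike that entire set from every tumor and reference, and refit.
4. Repeat until r exceeds -0.3, checking that subset markers survive.
5. Present both plots with the list of removed genes.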